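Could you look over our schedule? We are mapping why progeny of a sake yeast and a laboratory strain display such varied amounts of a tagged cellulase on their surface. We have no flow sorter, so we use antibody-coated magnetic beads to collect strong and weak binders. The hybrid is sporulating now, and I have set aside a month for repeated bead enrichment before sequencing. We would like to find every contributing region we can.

Give most of that month to breeding. Beads, like any selection, act on the combined effect of alleles inherited together. Where a display-raising allele lies near a lowering one, most of your present spores carry both or neither, and further passes will chiefly strengthen peaks you could already see. Additional meioses split such pairs, yielding more and narrower peaks.

1. Isolate the spores and freeze a portion.
2. Mate the rest at random in bulk and sporulate, then do so again. Avoid bottlenecks and use no beads yet.
3. Recover over a million haploids of one mating type, and separate the strongest and weakest binders, aiming for about 5% each.
4. If days remain, regrow and enrich each pool twice more in its own direction.
5. Sequence both pools, plus samples from before and after a nonselective pass.
6. Compute G = 2Σ O ln(O/E) from each variant's observed and expected allele-by-pool counts. Sign it by the frequency difference, smooth over about 40 kb, and choose a threshold at which control peaks are rare.

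Other groups have had uneven success with this, so process the frozen portion alongside to see what you gained.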